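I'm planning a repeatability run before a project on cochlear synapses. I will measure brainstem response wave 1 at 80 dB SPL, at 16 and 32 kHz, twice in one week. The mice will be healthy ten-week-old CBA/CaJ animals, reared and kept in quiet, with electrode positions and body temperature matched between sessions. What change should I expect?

Relying on one intense stimulus can give false reassurance, since a hard-driven response may hold up while the underlying tissue declines. In mice with broad synapse loss, 80 dB SPL predicts counts less well than 60, perhaps partly because louder tones recruit distant fibers.

That problem requires some loss to conceal. Young, unexposed mice of this strain will not lose an appreciable number of synapses in a week, so a steady response can be taken at face value. Expect no systematic change, just ordinary scatter between sessions. Run both at 80 as planned, and report the paired differences as your repeatability at that level.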